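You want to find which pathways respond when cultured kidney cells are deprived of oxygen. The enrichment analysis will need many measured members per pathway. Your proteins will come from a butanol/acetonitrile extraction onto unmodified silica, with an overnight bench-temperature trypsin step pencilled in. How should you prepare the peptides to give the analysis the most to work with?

Missed-cleavage rates describe only detected peptides, so your overnight digest can look clean while leaving pathway members unidentified. The rapid protocol finds about 25–30% more proteins, despite more missed cleavages. Shake the beads for an hour at 60 °C with heat-stable rapid trypsin (1:25) in its supplier's buffer, with TCEP and chloroacetamide.

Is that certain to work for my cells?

No. The gain is known from one cell line, and particular pathways aren't guaranteed. You can check identifications and coverage on equal-input replicates. Your preparation matches, though, so use the whole rapid protocol.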